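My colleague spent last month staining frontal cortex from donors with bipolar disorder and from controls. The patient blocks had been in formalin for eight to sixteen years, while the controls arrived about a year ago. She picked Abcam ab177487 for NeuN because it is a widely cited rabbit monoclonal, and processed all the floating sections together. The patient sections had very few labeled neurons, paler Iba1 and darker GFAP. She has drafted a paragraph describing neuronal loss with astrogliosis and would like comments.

The paragraph should wait, because storage alone could produce this whole pattern. Her NeuN antibody suits tissue fixed for a year but can miss nearly every neuron once fixation reaches about five years. Prolonged fixation also tends to lower Iba1 and can raise GFAP. Processing sections together removes none of these effects.

The most useful repair is to select an antibody that performs in equally old cortex, regardless of citations or clonality. Mouse monoclonal Abcam ab104224 can label all cortical layers after two decades, with some fading. The supporting evidence is narrow and other laboratories' findings vary, especially for GFAP, so she should confirm this in her own blocks.

She should begin with 50-μm cryosections from a sixteen-year block and a one-year block. Retrieval takes 20 minutes in tubes of 10 mM citrate and 0.05% Tween 20 at pH 6.0, held in boiling water and afterward chilled on ice. A peroxidase quench comes next, followed by an hour in 50% ethanol and two hours in 10% goat serum containing 1% albumin.

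The sections then spend 18 hours at room temperature in ab104224, initially diluted 1:5,000. Detection requires an hour in 1:200 biotinylated anti-mouse IgG and another in avidin-biotin complex. She should watch both samples develop in glucose oxidase-nickel-DAB, stop at around ten minutes, and use the chosen time throughout the cohort.

Success means labeled nuclei, with some cytoplasm, across the gray matter. If the old block stays blank, another antibody is the next step. Cresyl violet will show whether neurons are present, although its own fading rules it out as an intensity reference. Any unvalidated glial marker needs at least two candidate antibodies.

She also needs controls stored as long as the patient tissue. With imaging settings locked, she should calculate donor means and regress each marker on fixation years. A duration covariate can handle leftover imbalance, but her present groups do not overlap, so it cannot reliably separate diagnosis from storage.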